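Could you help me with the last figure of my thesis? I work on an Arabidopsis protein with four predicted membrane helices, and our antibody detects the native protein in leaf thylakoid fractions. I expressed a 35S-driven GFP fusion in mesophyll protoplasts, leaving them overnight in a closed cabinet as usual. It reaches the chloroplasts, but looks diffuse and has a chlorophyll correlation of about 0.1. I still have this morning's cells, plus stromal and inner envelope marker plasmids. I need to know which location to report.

Most people would first move the tag or weaken the promoter. Neither addresses the night in the cabinet. In darkness, chloroplasts still import protein, but thylakoid delivery can stall, so a sound fusion may collect in the stroma. This is documented for only one overexpressed thylakoid protein and its truncations, so test it directly on yours.

1. Put today's cells under growth lights for five hours and image again. Give one portion cycloheximide as the lights go on to see whether existing protein moves. This rescue is thinly documented, so continue even if it fails.

2. Raise donors on a reversed cycle of 12 hours light and 12 hours dark. Overnight incubation will then coincide with their day, giving you more healthy cells.

3. Co-transfect your fusion with the inner envelope marker, since a correlation of 0.1 cannot by itself exclude the envelope. Transfect the stromal marker in parallel.

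4. Wash each transfection and divide it in W5 between two plates. Incubate one in light and one in darkness, both at 22 °C for 12 hours. This is the decisive step. Begin with the intensity your plants grew under, because the optimum is unknown.

5. Image about 16 cells per condition, spectrally unmixing GFP from chlorophyll if you can. Calculate Pearson correlations against both chlorophyll and the envelope marker. Against chlorophyll, expect roughly zero for stroma and 0.7 for thylakoids. Weak chlorophyll correlation with strong marker correlation indicates envelope.

6. If the fusion joins chlorophyll in light and the stromal marker does not, report thylakoid localization from the lit cells. Show the dark cells alongside as import without delivery. If the plates agree, either condition will do, and a persistently stromal signal would then justify examining the tag.

Describe any overlap as thylakoid association. To claim insertion, add biochemical evidence such as carbonate extraction and protease protection.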